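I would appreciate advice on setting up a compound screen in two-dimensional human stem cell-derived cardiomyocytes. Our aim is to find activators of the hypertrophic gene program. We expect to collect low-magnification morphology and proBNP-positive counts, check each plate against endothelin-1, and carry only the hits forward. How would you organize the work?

Make qPCR for NPPA and NPPB the basis of every inactive call. Images can pass the endothelin-1 check yet overlook compounds that raise one or both transcripts some two- to fivefold. The evidence comes from protein kinase C modulators in a single line, so test your own setup before filtering by imaging.

Give sister wells vehicle, 100 nM endothelin-1 or 10 nM bryostatin-1. Over about four differentiations, compare your usual images with 24-hour qPCR, using roughly 500,000 cells per well in 12-well plates and ACTB and 18S as references.

Should qPCR miss either stimulus, sort out the cells and reagents first. Should bryostatin-1 appear only by qPCR, abandon imaging triage. If an imaging readout reliably catches both, let it set the order of qPCR testing, remembering that weaker or differently acting compounds could still escape it.

In the screen itself, follow up any reproducible imaging change. Keep all remaining compounds in play until you have compared both transcripts with vehicle across independent differentiations.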